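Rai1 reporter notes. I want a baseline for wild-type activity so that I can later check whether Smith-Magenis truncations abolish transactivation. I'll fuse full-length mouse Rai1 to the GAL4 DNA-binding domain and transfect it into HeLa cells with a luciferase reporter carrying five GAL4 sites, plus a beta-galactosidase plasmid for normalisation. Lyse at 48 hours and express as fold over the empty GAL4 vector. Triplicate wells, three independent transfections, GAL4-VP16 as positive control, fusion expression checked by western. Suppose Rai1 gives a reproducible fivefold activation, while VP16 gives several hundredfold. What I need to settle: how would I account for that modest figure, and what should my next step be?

Your fold value compares proteins that differ in more than activation strength. The Rai1 fusion exceeds 200 kDa and will probably be less abundant than the small GAL4 domain or GAL4-VP16. Beta-galactosidase corrects for transfection, but not for promoter occupancy. Your western will reveal a gross shortfall, although poor transfer of large proteins makes that comparison rough. VP16 is also exceptionally strong, so falling well short of it is unremarkable.

The host cell is the larger concern, because its effect need not cancel in the ratio. GAL4 supplies DNA binding, but Rai1 must recruit its partners from whatever the cell contains. Empty GAL4 needs none of them, and VP16 uses ubiquitous machinery, so both controls can behave perfectly while Rai1 is short of cofactors. Rai1 is widely expressed, but it is a chromatin-associated regulator with especially important roles in neurons. A severalfold difference between cell types is quite plausible, and would be enough to change your description of it as weak. It needn't cancel between wild type and mutant either, since losing a region that binds a neuronal partner could look harmless in HeLa.

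The truncations raise a related problem. GAL4 carries its own nuclear localisation signal and tethers each fragment to DNA, replacing functions that the truncation may remove. A fragment retaining the N-terminal activation region could therefore match or exceed wild type despite being defective in patients.

I would read fivefold as real transactivation in HeLa, but probably an underestimate of what Rai1 can do in neural cells. Before fixing your baseline, run the same constructs side by side in HeLa and a neuronal line such as Neuro-2a, each against its own empty GAL4 control and with expression checked. I expect stronger activation in the neuronal line, though only that comparison can establish it. If so, test the truncations there, and check their localisation separately without GAL4.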